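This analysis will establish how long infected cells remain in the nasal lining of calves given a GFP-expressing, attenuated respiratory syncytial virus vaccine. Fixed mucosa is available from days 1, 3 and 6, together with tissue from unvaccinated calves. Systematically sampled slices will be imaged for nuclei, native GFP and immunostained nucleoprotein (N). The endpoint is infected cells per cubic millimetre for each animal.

We will compare the two markers across time before choosing one. In fox tonsils carrying GFP rabies vaccine, they agree on day 1, yet some strongly N-positive cells lack fluorescence thereafter. Requiring GFP then makes infection look shorter than it is. That evidence is qualitative and may not extend to calves, but it means early agreement cannot validate later counts.

Overviews will be searched in the N channel, with a separate check for GFP-only cells. Unvaccinated tissue and secondary-only controls will set the N threshold. Nucleated cells will be scored for cytoplasmic N first and GFP second. We will flag debris and signal confined to phagosomes, and examine GFP-only cells for autofluorescence or poor antibody penetration.

For each calf, we will calculate f = N-only / (N-only + double-positive). If genuine N-only cells emerge over time, the endpoint will be all N-positive cells divided by total surveyed volume, with GFP reported as an attribute. If the markers agree throughout, either will serve. Claims of productive infection will require independent evidence.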